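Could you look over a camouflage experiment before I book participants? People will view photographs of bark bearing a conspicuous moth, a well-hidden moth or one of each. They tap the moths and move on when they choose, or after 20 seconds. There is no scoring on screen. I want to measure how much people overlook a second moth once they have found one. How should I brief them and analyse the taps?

The usual briefing describes the pictures accurately: "There will be one or two moths." Its flaw is that people who have found nothing know they must continue, whereas one find frees them to stop. Detection of lone hidden moths climbs, detection of pairs hardly moves, and the apparent second-moth deficit grows. It could double or more, although evidence on the size is limited.

1. Say, "The bark may have no moths, one moth or two." Remove any promise of a moth from your advert and spoken script, permit moving on without tapping, and include some bare bark.

2. From each paired picture, make two single-moth versions by replacing either moth with a bark flake. Put the versions in different blocks.

3. For each person, multiply the two single-moth hit rates and subtract the proportion of pairs fully found.

4. Pilot it, counting timeouts as 20 seconds. If single-moth misses last much longer than hits and mostly time out, revisit the briefing and interface.

5. Publish the wording, with single and paired accuracy shown separately.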